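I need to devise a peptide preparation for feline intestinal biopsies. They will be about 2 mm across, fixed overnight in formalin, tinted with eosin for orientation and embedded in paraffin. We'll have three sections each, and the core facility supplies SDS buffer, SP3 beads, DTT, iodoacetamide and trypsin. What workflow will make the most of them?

Something applied during handling may end up dissolved alongside my protein. Recipes developed on cleaner samples make no allowance for such extras, which can impede a reaction, and using more sample just brings more along. Nanopore users reportedly get worse libraries from larger volumes of certain DNA extracts, because the elution buffer inhibits the preparation.

What could come along here is the orientation dye. If it depresses yield, I might wrongly decide that three sections are too few.

I know that brain stained with hematoxylin and eosin can lose up to 80% of its peptide yield when reduced and alkylated in the lysate, and that cleaning first largely prevents this. Eosin is only the probable cause, and a tint may matter less, so I'll compare yields from spare tinted and untinted tissue in both orders. My default will be clean-up first: bind in 70% acetonitrile, rinse twice with 70% ethanol and once with acetonitrile, and resuspend in ammonium bicarbonate. Only then will I reduce with 10 mM DTT, alkylate with 20 mM iodoacetamide and digest.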